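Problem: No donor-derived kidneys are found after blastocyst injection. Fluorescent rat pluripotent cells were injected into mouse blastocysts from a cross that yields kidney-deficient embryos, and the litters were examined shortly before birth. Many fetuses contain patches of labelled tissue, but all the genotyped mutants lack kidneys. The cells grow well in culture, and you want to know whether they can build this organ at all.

Any rescued embryos probably died before you looked. Rescue needs roughly 30–40% rat cells in the tail, and such embryos reportedly do not survive beyond E14.5. Repeat with collection at E13.5, preferably in Osr1-null hosts. Genotype each embryo, measure labelled tail cells by flow cytometry, and plot kidney number against that percentage. Both limits rest on thin evidence, so record viability and locate your own threshold. If no mutants reach about 30–40%, missing kidneys are inconclusive. For later differentiation, culture the E13.5 kidneys on filters for five to seven days.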